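Mix several DNA plasmids, add them to cells, and it is easy to read one plasmid's glow as success for all. Many glowing cells actually lack detectable expression of the others, for reasons unknown, so output per fully expressing cell is understated. Exposure is no guarantee of coverage.

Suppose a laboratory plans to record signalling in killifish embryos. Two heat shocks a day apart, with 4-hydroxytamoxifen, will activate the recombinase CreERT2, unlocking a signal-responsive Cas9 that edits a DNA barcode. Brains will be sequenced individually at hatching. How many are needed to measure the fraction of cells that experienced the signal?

Here too everyone treated is presumed equipped, and any exceptions will dilute the result. Cells left locked would make signalling seem rare, however many brains were sequenced.

That is a suspicion in killifish. In zebrafish, on limited evidence, one shock edits about a fifth of brain barcodes and three do little better. An early shock plus sixteen pulses edits about four fifths, enlarging deletions without detectably increasing deaths. Those pulses last 25 minutes at 37°C, separated by 45 at 28.5°C, with embryos singly in PCR tubes of 10 µM drug. Adapt this schedule to killifish, compare editing and survival against two shocks, and only then choose the sample size.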